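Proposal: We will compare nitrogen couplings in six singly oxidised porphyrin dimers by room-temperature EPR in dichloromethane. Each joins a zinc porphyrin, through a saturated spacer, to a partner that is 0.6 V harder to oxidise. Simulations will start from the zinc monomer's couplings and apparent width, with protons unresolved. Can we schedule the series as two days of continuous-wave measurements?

Review: Borrowed parameters can push their errors into fitted ones, as when assumed ion permeabilities distort a voltage dye's calibrated sensitivity. In a symmetric dimer, I would question the borrowed width. Hopping averages the unresolved protons, and a good fit can hide this, probably because exchange broadening offsets it. Extracting rates then calls for ENDOR and a refitted residual width.

That averaging requires the spin to spend appreciable time on both sites. A 0.6 V gap leaves the partner with less than a billionth of the population, so the spin stays on the zinc porphyrin. Its protons broaden the lines just as they do in a monomer, and an ordinary line width represents them adequately. Keep the two-day schedule, and fit each spectrum as a single-site radical.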